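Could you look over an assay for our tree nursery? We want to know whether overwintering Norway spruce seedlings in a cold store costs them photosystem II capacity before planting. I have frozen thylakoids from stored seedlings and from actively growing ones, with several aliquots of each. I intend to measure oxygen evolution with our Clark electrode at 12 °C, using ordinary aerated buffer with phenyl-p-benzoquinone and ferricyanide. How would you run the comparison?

Start each run at zero oxygen. Spruce thylakoids consume oxygen when lit, and acceptors are no safeguard, so aerated buffer could exaggerate the apparent storage damage. Bubble nitrogen until the signal reaches zero, add the sample in darkness, and bubble back to zero to remove the oxygen it brings. Seal without bubbles, illuminate promptly for a minute, and compare early net slopes per unit chlorophyll. Purging rests on limited pine evidence, so check whether matched aerated aliquots read lower. If your thylakoids stick to the electrode membrane, you may need membrane-inlet mass spectrometry.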